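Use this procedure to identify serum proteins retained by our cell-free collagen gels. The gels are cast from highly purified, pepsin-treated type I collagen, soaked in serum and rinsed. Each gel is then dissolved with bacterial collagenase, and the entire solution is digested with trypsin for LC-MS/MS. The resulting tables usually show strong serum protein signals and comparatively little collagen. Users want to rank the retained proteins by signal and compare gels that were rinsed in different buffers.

Low collagen signal deserves investigation in a whole digest of basement membrane such as that of retinal vessels. There, collagen IV normally remains prominent, probably because its NC1 domains withstand collagenase and supply tryptic peptides. Pepsin-treated type I collagen is almost entirely triple helix and has no comparable globular domain. The ordinary reading therefore applies to these gels: collagenase turns the scaffold into fragments that a tryptic search mostly misses.

1. Prepare replicate gels of equal volume for each buffer, and include a gel that never meets serum. This blank reveals signals contributed by the scaffold and reagents.
2. Incubate with purified bacterial collagenase at 37°C in the supplier's recommended calcium-containing buffer until the gel disappears. Use the same dose and time throughout so that digestion does not differ between groups.
3. Reduce, alkylate and digest the full solution overnight with trypsin. The retained serum proteins are now in the liquid, so keep all of it.
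4. Centrifuge and inspect for residue, because undissolved gel can trap the proteins of interest.
5. Desalt and inject the same fraction of each digest in triplicate. Scaffold fragments can contribute to peptide assays, making total peptide a poor guide to the amount of serum protein.
6. Search with trypsin specificity, including the collagen and both enzymes in the database. This lets their detectable peptides be assigned correctly.
7. Sum peptide areas for each protein, and set aside the scaffold, enzymes and contaminants identified in the blank. Calculate each share as 100 × protein area / total serum protein area. Compare unnormalized areas as well, since shares can hide an overall loss during rinsing.
8. Accept weak collagen signal from a fully dissolved gel, and judge run quality by replicate agreement. There is no reason to repeat the digestion or to apply a collagen IV abundance check to this material.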